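Harsh conditions don't damage everything equally, and the thing you detect may be among the survivors. Take the detergent Empigen, which is supposed to leave only proteins bound directly to RNA. The exon junction complex closes around RNA like a padlock and withstands it, so pulling on a subunit that is attached only through its partners still retrieves the RNA. A rule about the reagent has underestimated a particular target.

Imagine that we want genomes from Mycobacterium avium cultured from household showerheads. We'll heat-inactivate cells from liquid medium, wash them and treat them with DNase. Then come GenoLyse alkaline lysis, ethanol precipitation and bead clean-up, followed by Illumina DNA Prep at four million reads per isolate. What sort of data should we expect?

Notice that we could again predict failure purely from a reagent's reputation, and such predictions tend to undercount what can be recovered. Our Empigen is alkali, and our threatened complex is the double helix that tagmentation requires. Expecting nothing, we might abandon a quick route untried. But we know of no padlock here, so we can't deduce which preparations will succeed.

For primary tuberculosis cultures, limited evidence shows that GenoLyse with precipitation and beads can sequence as well as the lengthy CTAB method. Why is unknown. Xpert sample buffer fails, even when it yields plenty of measured DNA. For M. avium, then, good data are only a reasonable suspicion.

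To settle it, split a few well-grown cultures between CTAB and GenoLyse. Give the latter ten minutes at 95°C, precipitate, and clean with one volume of AMPure XP beads. Screen with a roughly 600 bp PCR suited to this species, since such a test flags the Xpert failure in tuberculosis. Then sequence both sets. If the method transfers, mapping and depth should be similar at equal read numbers.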